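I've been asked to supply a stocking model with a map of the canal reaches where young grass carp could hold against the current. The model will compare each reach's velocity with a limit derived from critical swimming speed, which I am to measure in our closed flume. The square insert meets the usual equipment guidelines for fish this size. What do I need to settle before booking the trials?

I should size the section so the carp occupy about 2% of its area: π × body depth × body width / 4, divided by 0.02. The customary 10% limit won't protect my map. At 9%, juveniles' critical speed drops by almost a quarter relative to 2%, even with tail clearance, and standard correction leaves roughly four fifths of that loss. I would end up excluding usable reaches.

Anything tighter needs validating against 2%, starting below 5%, which isn't guaranteed safe. Since every boundary depends on absolute speed, I'll book the large section.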